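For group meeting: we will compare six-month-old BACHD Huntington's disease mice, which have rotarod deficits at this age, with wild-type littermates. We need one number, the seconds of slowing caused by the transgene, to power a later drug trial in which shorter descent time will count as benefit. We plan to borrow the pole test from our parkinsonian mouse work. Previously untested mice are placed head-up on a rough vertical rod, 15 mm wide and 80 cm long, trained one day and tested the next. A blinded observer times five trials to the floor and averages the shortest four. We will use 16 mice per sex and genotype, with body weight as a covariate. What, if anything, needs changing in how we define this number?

The design has littermate controls, blinding, both sexes and equal training, so observer bias and prior experience are unlikely to distort the comparison. The harder question is whether time to the floor measures the same behaviour in both genotypes.

In parkinsonian work, the test relies on impaired animals moving slowly. BACHD mice, however, are poorly coordinated at this age and typically much heavier than their littermates. On an 80 cm pole, such a mouse may fail to turn, slide or fall, and so arrive sooner than one that climbs down properly, although findings of faster descent in impaired mice are mixed across laboratories. The rough surface helps but does not guarantee grip. Nothing in the stated scoring separates these outcomes, and keeping the shortest four trials preferentially retains slides and falls. The transgene effect could shrink or reverse, and a drug that restored grip could lengthen descent and be scored as harmful.

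The weight covariate cannot repair this, because it cannot tell a slide from a climb. Moreover, weight gain is itself caused by the transgene, so the adjusted difference is not the total slowing requested, although it remains useful as a secondary analysis. Simply discarding failed trials would also mislead, by removing the worst performances mainly from one group.

How often these mice will fail is unknown, but the definition must ensure that failure never earns a good score. I recommend keeping the cohort and redefining the number as the genotype difference in time to complete a controlled, head-down descent, averaged over all five trials, with slides, falls and failures to turn assigned a prespecified maximum time. As the one precaution, report failure rates by genotype. If failures drive the difference, it reflects the chosen penalty more than seconds of slowing, and the drug trial should be powered on the proportion of controlled descents instead.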